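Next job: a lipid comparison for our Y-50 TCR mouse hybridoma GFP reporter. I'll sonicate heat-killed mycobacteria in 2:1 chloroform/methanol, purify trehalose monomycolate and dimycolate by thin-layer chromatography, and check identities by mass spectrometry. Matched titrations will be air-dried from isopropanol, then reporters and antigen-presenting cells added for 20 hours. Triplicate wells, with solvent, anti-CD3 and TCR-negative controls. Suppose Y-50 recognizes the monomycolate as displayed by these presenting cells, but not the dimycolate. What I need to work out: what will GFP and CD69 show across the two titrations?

Recognition of the displayed monomycolate will trigger TCR signalling, which induces both the GFP reporter and surface CD69. Twenty hours is enough for both to accumulate, so they should move together.

Since the lipids come from bacteria, could a co-purifying stimulant produce the response instead? A receptor-independent mitogen would also activate the TCR-negative cells, and anything carried generally through the preparation should appear in the dimycolate wells too. A misleading contaminant would have to co-migrate with the monomycolate and act through the TCR. Nothing points to one, and with Y-50 recognizing the monomycolate itself, it wouldn't change the predicted pattern. The dimycolate may stimulate presenting cells through innate receptors, but that supplies no Y-50 ligand.

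Anti-CD3 should give strong induction in Y-50 cells, while solvent wells and TCR-negative cells stay at background. GFP and CD69 will rise together with monomycolate dose, levelling off if presentation or signalling saturates, and both will stay near the solvent baseline across the dimycolate titration.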